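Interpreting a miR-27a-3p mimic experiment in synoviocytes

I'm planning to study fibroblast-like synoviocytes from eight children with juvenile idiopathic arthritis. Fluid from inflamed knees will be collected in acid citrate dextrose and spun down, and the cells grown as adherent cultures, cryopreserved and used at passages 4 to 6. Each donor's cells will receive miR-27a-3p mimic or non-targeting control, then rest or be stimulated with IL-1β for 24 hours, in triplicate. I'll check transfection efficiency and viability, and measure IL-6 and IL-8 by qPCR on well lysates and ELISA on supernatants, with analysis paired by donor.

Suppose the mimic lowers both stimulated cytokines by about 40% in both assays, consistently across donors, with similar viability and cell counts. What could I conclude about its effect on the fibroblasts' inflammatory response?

My first question is which cells are making the cytokines. Inflamed joint fluid is rich in monocytes and macrophages, which adhere to plastic and can produce both IL-6 and IL-8, so the earliest cultures will be mixed. However, those cells barely divide in ordinary medium and detach poorly with trypsin, while fibroblasts expand at every split. After four to six passages and cryopreservation, I would expect roughly a percent or less to remain.

Could that remnant explain the result? It would have to supply at least 40% of both cytokines and be almost completely silenced by the mimic, or strongly amplify the fibroblasts' output, in donor after donor. Since synovial fibroblasts themselves produce abundant IL-6 and IL-8 in response to IL-1β, that seems very unlikely. A CD45 or CD14 stain alongside CD90 would document purity, but my interpretation doesn't hang on it.

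I also wonder whether the mimic simply leaves fewer or sicker cells. That would require a substantial loss, which the similar counts and viability argue against. A fall in normalised mRNA also wouldn't follow from cell number alone, and its agreement with secreted protein makes an artefact of either assay improbable. The non-targeting control accounts for the general effects of transfection.

I would conclude that raising miR-27a-3p dampens IL-6 and IL-8 expression and secretion by about 40% in IL-1β-stimulated fibroblast-like synoviocytes cultured from these children. The resting wells will show whether it also lowers basal output. That supports an anti-inflammatory effect on these two outputs of the fibroblasts themselves. Identifying the direct target, or showing that endogenous miR-27a-3p does the same job, would take further experiments, such as target validation and use of an inhibitor.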